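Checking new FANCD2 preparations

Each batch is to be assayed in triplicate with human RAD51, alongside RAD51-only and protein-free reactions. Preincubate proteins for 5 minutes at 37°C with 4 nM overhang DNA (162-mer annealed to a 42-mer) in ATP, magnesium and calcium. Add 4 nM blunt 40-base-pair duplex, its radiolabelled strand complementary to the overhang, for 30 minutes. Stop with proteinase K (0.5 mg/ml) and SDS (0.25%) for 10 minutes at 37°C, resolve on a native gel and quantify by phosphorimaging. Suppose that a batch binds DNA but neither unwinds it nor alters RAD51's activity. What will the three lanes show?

I'll start by following the label. It begins in a small, fast-running duplex. RAD51 coats the 120-nucleotide overhang, with calcium helping to keep the ATP-bound filament active, and transfers the labelled strand onto its complement there. That makes a much larger, slower species, while the displaced strand is unlabelled and invisible.

Could I get the same product without RAD51, if the duplex melted during the stop and its labelled strand annealed to the newly stripped overhang? That would need an appreciable fraction of a 40-base-pair duplex to separate within ten minutes at 37°C. With magnesium and calcium present, I'd put its melting temperature at roughly 65 to 75°C, even at nanomolar concentration. Neither SDS nor proteinase K melts DNA, and the blunt ends offer no toehold for rapid invasion. Since this batch doesn't unwind DNA, it leaves no separated strands to anneal either. Any leftover labelled single strand from substrate preparation could give a little product, but the protein-free lane would reveal that.

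I also wonder whether FANCD2 binding could shift the label and resemble product. Enough protein would have to survive both detergent and protease while still gripping DNA, which is unlikely under these conditions.

So I expect the protein-free lane to show essentially all its label in the fast duplex band, with at most a trace of product. RAD51 alone will give a clear, slower product band with correspondingly less duplex. RAD51 plus FANCD2 will look the same, with the same product fraction within experimental error and no persistent FANCD2 shift.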